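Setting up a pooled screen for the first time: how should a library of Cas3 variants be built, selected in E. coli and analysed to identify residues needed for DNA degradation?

I'd use a single-codon saturation library and select for retention of a target plasmid, which enriches inactive variants.

1. Pilot with wild-type and nuclease-dead Cas3 mixed together, aiming for at least 100-fold separation. Use a host lacking its own cas3 and expressing Cascade and a guide.
2. Clone pooled oligos into tightly repressed, low-copy cas3, in tiles of 60 to 80 codons that you can sequence directly. Include synonymous and stop controls. An alanine scan is a cheaper alternative.
3. Electroporate into cells carrying the target, keeping at least 100 transformants per variant. Maintain repression, with glucose for an arabinose promoter, because early interference skews the library.
4. Save a starting sample, induce for roughly two to six hours without target selection, then plate with the target antibiotic. Run three independent replicates and a non-targeting control.
5. Sequence each tile before and after, at several hundred reads per variant.
6. Calculate log enrichment with Enrich2 or DiMSum, drop poorly represented variants, and scale between synonymous and stop controls within each tile.
7. Map scores onto a structure, checking that the HD and helicase motifs stand out.

Retest about twenty hits individually and blot for soluble protein, since many will simply misfold. Purified protein assays can then separate defects in recruitment, translocation and cutting.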